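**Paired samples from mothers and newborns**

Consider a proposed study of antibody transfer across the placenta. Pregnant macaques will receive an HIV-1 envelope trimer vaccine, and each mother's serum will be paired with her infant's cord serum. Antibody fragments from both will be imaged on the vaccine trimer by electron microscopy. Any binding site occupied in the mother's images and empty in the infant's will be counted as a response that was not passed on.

Every supposed transfer failure rests on one empty map. In rabbits vaccinated with the HIV-1 trimer AMC011, maps on that trimer omit responses to the gp41 subunit that the related AMC009 exposes. Should macaque sera behave likewise, transferred antibodies would be scored as missing.

Remap each negative infant on both the vaccine trimer and a stable relative conserving the site, matching fragment input and particle counts. Gains on the relative alone call for both probes in every pair. Gains on the repeat call first for replicates or more particles. Without gains, keep the vaccine probe. Record sites that stay empty as "not detected."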